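Dear student,

A geneticist would naturally assume that bigger deletions are easier to find. Yet the program Sniffles makes large deletions pass an extra test of sequencing depth, which real ones can fail, possibly through uneven coverage. Someone with both gene copies damaged then looks like a carrier.

Drug modellers likewise keep only receptor models that hold a molecule as the crystal structure does. That can discard the best model for screening, possibly because an odd pocket suits other compounds. Both filters demand something that a good candidate can lack.

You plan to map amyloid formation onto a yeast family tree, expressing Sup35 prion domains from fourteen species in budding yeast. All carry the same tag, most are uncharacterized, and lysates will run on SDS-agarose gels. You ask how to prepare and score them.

Any pass mark borrowed from familiar examples risks excluding unfamiliar ones. Your equivalent of the depth test or crystal pose would be the customary pattern, an unheated smear that boils down to monomer. Requiring it could put false losses of amyloid on your tree.

An unfamiliar domain's amyloid can partly survive boiling, and may enter the gel only afterwards. This is known from just one ortholog, so I can't say how often. Clear lysates gently and split them in 1% SDS with 50 mM DTT. Give one half seven minutes at room temperature and the other seven in boiling water. Count a polymer smear in either lane as evidence of amyloid, without requiring collapse.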